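Dear student,

A Gaussian process is meant to draw a free energy curve through noisy simulation results. If you pin its noise at the measured sampling error, it has no allowance for its own imperfections, so it grows wiggly and chases scatter. Letting it infer the noise helps. A mistake in a pinned quantity surfaces in a free one, which brings me to your project.

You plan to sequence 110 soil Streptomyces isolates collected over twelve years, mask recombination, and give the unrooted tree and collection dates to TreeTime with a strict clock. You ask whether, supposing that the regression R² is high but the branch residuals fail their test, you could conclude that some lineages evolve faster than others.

Not yet, because one uncertain choice is settled before your dates are fitted. TreeTime picks the root by root-to-tip regression, which ignores shared ancestry. That root corresponds to the pinned noise, and branch durations to the wiggles. If it is wrong, durations conflict with substitution counts, and you could report rate variation that doesn't exist.

Even in an idealised population of constant size with a true strict clock, regression rooting can fail diagnostics roughly 20–40% of the time; the rate for your isolates is unknown, and a high R² offers no assurance. Refit in BactDating with `updateRoot=TRUE`, compare the root placements, and test residuals on posterior trees. Only if the failure persists should you weigh rate variation, alongside leftover recombination, population structure and weak temporal signal.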